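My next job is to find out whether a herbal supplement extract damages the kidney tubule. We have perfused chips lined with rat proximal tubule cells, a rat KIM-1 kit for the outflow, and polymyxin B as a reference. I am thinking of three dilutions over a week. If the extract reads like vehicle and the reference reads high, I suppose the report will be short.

Tubule cells can die without effluent KIM-1 clearly rising. That is known for certain compounds in human chips, which is reason enough to check an extract in rat ones. A high polymyxin B reading would not settle it.

So at each dilution I need endpoint dead-cell and nuclear stains on the chips I sampled. I will compare both the dead fraction and the number of nuclei with vehicle, because lost cells leave nothing to stain. I will also measure the extract's main constituents going in and coming out. I will write "no detectable injury" only if marker and counts are negative and delivery is confirmed.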